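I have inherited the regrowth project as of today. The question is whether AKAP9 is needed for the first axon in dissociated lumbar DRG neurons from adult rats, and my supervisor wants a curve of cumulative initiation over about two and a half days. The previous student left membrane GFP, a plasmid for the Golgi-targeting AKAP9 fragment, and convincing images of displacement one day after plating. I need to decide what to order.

Those images only tell me about day one. By the later part of my curve, the fragment would be costing me neurons, leaving dying cells that look blocked and survivors that may barely express it. I will order BFP-marked CRISPR constructs: two AKAP9 guides and a non-targeting one.

Is knockout too slow? It should not be, provided I deliver it before plating. AKAP9 drops by 48 hours, and the block holds to 64. The depletion evidence is slim, so I will stain for AKAP9 and GM130 at 48 hours myself and add time-matched GM130/γ-tubulin proximity ligation.

Each reaction gets about a million cells and 0.75 µg each of Cas9 plasmid and GFP, with fresh medium after two hours. I will record hours 24–64 at 15-minute intervals and 30 ms exposures, then score coded files. My denominator, rat by rat, is viable neurons with no axon at the outset. Deaths get their own column and must match controls.

The old plasmid remains useful for Golgi-specific checks at 24–36 hours.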